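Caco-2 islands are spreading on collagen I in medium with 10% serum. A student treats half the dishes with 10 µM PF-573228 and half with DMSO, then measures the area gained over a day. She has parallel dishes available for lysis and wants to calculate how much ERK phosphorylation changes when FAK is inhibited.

A phospho/total ERK ratio tracks the phosphorylated fraction, which settles near a/(a + b), where a and b are phosphorylation and dephosphorylation rate constants. Predicting a fall assumes that the drug only reduces a. In cells, both can shift over time, so either direction is possible.

Therefore, calculate treated phospho/total divided by time-matched DMSO phospho/total at 1 and 24 hours, testing two-sided. Verify inhibition separately through FAK-pY397. Here, expect ERK phosphorylation to rise early and perhaps double by the endpoint while pY397 and spreading decline. Other systems show decreases or no change, so confirm the direction in these dishes.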